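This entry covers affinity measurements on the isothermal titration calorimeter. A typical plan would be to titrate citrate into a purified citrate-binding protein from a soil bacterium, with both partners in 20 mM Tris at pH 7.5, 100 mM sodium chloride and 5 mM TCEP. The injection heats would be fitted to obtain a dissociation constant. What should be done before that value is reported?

1. Compare citrate binding using protein prepared with and without neutralised TCEP, first measuring final pH and matching pH, sodium and potassium. At 5 mM, TCEP abolishes liposome succinate uptake by the cysteine-free transporter VcINDY. If it also interferes with your protein, citrate binding could look falsely weak.
2. Subtract protein-free titrations to remove dilution heats.
3. If both samples bind equally well, keep that neutralised dose.
4. If TCEP weakens binding, omit it, or retest with less TCEP or with β-mercaptoethanol. Report the constant from a condition that preserves binding.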